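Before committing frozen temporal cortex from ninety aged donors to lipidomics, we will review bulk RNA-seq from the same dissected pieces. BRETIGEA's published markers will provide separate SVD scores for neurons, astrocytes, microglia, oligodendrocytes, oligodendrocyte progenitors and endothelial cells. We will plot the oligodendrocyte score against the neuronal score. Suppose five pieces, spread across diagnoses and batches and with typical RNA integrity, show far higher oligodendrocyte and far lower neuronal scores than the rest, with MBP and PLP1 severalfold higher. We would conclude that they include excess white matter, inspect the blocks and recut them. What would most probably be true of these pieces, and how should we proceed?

What is the obvious reading? White matter is rich in oligodendrocytes and poor in neuronal cell bodies. A cortical piece cut too deep should show just this pattern. That is easy to do in folded, frozen tissue.

Could these instead be properly cut grey matter? The strongest alternative is severe neuronal loss, which raises the relative share of glial RNA. But I would expect that to track diagnosis and to raise astrocyte and microglial signals prominently. It is also a strained explanation for severalfold increases in both MBP and PLP1. Five distinct outliers scattered across diagnoses fit dissection variation better.

Could the scores be deceiving me? SVD scores are relative, and their direction has to be oriented to the markers. Here the myelin transcripts themselves confirm the direction and show a large effect. Could degradation or processing have selectively depleted neuronal RNA? Typical RNA integrity and the spread across batches make that unlikely.

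What about heavily myelinated deep cortex? An oblique cut could oversample those layers, and it may contribute. Deep layers still hold many neurons, though, so they explain the very low neuronal scores less well. Your planned look at the blocks should help separate the two, and either would call for a better cut.

Does it matter for lipidomics? Yes. Myelin is rich in cholesterol, galactosylceramides and sulfatides, so extra white matter could swamp a donor difference. The RNA came from the same pieces, which makes it directly relevant to what you would extract.

I think it highly likely that these five pieces contain excess white matter. Proceed as you proposed: inspect the blocks, recut grey matter to match the other samples, and keep those donors in the lipidomics.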